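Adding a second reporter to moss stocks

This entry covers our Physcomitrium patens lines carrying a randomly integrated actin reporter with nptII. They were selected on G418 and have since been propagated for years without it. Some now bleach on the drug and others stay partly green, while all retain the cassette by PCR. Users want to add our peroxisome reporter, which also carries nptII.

1. Reject lines showing any growth at our usual G418 dose, because residual resistance produces false transformants.
2. Require undetectable nptII transcript by RT-PCR, with actin and resistant-line controls. Retained DNA alone does not disqualify a stock.
3. Confirm that untransformed protoplasts regenerate well without drug and never on G418, which establishes negligible background.
4. Pilot the transformation beside wild type and genotype the survivors. Fresh nptII can work beside a fully silent copy in Phytophthora sojae, but that limited evidence needs confirming in moss.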